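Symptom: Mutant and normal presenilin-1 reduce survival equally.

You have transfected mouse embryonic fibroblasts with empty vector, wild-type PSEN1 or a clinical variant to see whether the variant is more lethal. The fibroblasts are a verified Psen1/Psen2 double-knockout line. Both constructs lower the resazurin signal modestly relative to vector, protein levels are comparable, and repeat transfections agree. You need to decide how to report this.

Action: Report that no extra toxicity was detected at this expression level.

A tie can be deceptive when the cells retain a paralog whose activity adds to that of the wild-type construct and makes it toxic. The check in that case is to rerun all three plasmids with and without paralog depletion. Here the only other presenilin is already deleted, so knocking it down would accomplish nothing. Normalize to vector, give the difference with its confidence interval, and titrate plasmid as you normally would. Limit the conclusion to survival in these fibroblasts.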